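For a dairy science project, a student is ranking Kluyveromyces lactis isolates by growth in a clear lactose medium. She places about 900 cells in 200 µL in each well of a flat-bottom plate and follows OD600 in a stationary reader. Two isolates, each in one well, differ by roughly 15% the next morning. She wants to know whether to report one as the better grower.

**1. Founder sampling error is 1/√900, or about 3%. Does that make her difference convincing?**

It does not. Undisturbed yeast fall to the floor, and widely spaced cells build individual microcolonies. The instrument sees just a portion of that floor, so even wells of one isolate can read differently. Light slipping between colonies should also make the readings too low. Neither effect appears in the counting formula.

**2. How should she repeat the measurement?**

She should seed densely enough for a continuous lawn, which looks alike wherever the beam falls. A reasonable start is log-phase cells at OD600 0.01, based on a standard spectrophotometer, in 200 µL. She should replicate each isolate and read every 15–30 minutes without shaking.

**3. How will she know the conditions suit this species?**

The starting values are not established for K. lactis. She should test several densities with four or more wells each, examine the bottoms a day later, and select the thinnest inoculum giving even coverage and overlapping curves. Because this yeast relies heavily on respiration, she should also check the ranking in shaken flasks.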